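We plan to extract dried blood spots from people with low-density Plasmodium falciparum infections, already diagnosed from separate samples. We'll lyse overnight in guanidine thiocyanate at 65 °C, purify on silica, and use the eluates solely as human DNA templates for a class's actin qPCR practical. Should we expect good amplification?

Your very long incubation resembles cases where extra processing takes yield over a peak and down again. That only spoils an experiment if the thing that declines is the thing being measured.

Here the vulnerable material is scarce parasite DNA. For unknown reasons, it can become undetectable after a night in this buffer at 65 °C, which is why parasite assays need lysis limited to one or two hours and judged on their own target.

You may well lose it, but the diagnoses are made and your class measures only actin. Human DNA recovery improves overnight. Expect good amplification, perhaps a cycle or two earlier than after one hour, and lyse overnight as planned.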